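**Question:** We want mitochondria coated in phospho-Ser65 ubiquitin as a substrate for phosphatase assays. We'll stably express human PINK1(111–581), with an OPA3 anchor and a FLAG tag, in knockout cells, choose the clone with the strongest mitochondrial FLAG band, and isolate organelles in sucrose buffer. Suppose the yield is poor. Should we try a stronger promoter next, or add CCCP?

**Best answer:** Both options assume that clearing an early hurdle, reaching the organelle, means clearing the rest. Early milestones exaggerate success whenever a later step has needs of its own. Fly larvae with weakened steroid synthesis can manage one moult on extra cholesterol, probably through residual enzyme activity, and look rescued although they then stall.

Your FLAG band is that first moult. It could have you spending weeks making more of a kinase that stays switched off.

Anchored PINK1 can be plentiful yet give no detectable ubiquitin or Parkin phosphorylation, even with CCCP. Activation probably requires engagement with the TOM import complex, which the anchor skips. Labs differ here, and some report Parkin recruitment by such fusions, so test yours.

I would change the delivery route next. Put an HSP60 presequence on the same fragment, keeping everything from Ile111 onward, since the predicted helix starting there packs against the C-terminal extension and is needed for activation. Express it at matched levels beside your anchored version, wild type and kinase-inactive D384A. Compare vehicle with 10 µM CCCP for three hours, confirm depolarization by OPA1 cleavage, and choose your production line by its phospho-ubiquitin signal.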